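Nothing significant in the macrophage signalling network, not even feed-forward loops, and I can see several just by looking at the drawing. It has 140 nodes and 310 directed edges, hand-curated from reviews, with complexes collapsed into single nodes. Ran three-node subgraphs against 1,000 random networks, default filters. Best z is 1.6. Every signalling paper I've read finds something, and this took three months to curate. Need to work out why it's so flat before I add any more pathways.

My best bet is that the network is small and its hubs already explain the loops. Even uniformly random wiring at this size gives about 11 feed-forward loops, so seeing several means little. I'll first pull their unfiltered count, random mean and standard deviation, then check these in order.

1. Power may be low. If the random networks give 25 ± 6, I need 37 loops to reach z = 2. A sizeable fold enrichment with a wide spread would point here, and more randomizations won't help.

2. Reviews may have omitted the shortcuts that close loops. I'll pull directed, literature-supported OmniPath edges among my existing proteins and rerun, using one evidence rule whether or not an edge completes a loop.

3. Collapsing complexes may have erased loops and inflated hubs. I'll expand a few, such as IKK, using only documented subunit interactions, since copying edges to every subunit manufactures motifs.

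4. The random networks may be poorly shuffled. This is quickly excluded by rerunning at 100 switches per edge and checking that swaps are accepted.

If it stays flat, I'll add signs and test coherent and incoherent loops against shuffled signs, then follow up individual loops, which can matter without being enriched. The curation also suits a Boolean model. New pathways can wait until I've filled in the existing ones.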